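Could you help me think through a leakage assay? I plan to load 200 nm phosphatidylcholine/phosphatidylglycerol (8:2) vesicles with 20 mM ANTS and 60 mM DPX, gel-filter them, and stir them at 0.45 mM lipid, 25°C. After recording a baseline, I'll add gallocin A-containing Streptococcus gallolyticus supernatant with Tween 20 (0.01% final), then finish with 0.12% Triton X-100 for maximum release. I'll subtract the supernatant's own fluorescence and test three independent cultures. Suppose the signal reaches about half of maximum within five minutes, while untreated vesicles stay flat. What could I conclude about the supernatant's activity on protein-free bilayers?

The signal starts as ANTS trapped with its quencher, DPX. Gel filtration leaves free dye behind, and the flat baseline shows that the rest stays inside. Escape dilutes the pair and restores fluorescence, while Triton releases whatever remains. With supernatant fluorescence subtracted and supernatant present at both readings, its optical effects largely cancel.

Tween 20 offers another possible exit. At 0.01% it is roughly 80 μM, near its critical micelle concentration, but it divides among water, supernatant proteins and 450 μM lipid. Even complete insertion would give only about one detergent molecule per six lipids, and the actual ratio will be lower. That is well short of solubilisation. Slight seepage is possible, but releasing half of these charged markers within five minutes is unlikely. A cuvette containing sterile medium plus Tween would measure that contribution.

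The result would indicate that the supernatant, in the presence of 0.01% Tween 20, permeabilises these bilayers without a protein receptor. It would not distinguish pores from general disruption, or partial leakage from all vesicles from complete emptying of half. Gallocin A is the likely agent, but assigning the activity to it requires purified peptides or a matched supernatant from a gallocin-deficient strain.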